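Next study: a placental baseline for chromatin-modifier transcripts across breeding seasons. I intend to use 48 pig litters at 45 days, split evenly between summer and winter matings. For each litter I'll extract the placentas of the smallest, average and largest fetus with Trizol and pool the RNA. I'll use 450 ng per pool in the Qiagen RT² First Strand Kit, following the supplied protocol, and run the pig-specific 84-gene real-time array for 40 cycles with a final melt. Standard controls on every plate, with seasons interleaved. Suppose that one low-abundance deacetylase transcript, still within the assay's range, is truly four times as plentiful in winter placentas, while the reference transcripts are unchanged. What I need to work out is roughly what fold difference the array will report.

Let's follow the transcript from tissue to well and ask whether anything would distort a fourfold difference. Trizol inactivates placental RNases and removes most protein, including haemoglobin, but it can leave phenol, guanidine and some polysaccharide behind. These can inhibit reverse transcription or PCR. To change our ratio much, though, inhibition would have to differ between seasons and affect the deacetylase differently from the references. With washed pellets, the same tissue stage and cDNA diluted into the array mix, that is unlikely, and the reverse transcription and PCR controls would reveal substantial inhibition.

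Trizol also lets some genomic DNA through, which matters more for a scarce transcript because it adds background to both groups. If that background equalled the summer signal, we would see five over two, or 2.5-fold, and a genomic product could pass the melt check. But the supplied protocol includes a genomic DNA elimination step, and the array has a control for what remains. Even a residue worth 5% of the summer signal gives us about 3.9-fold. We have no particular reason to expect more for a transcript within the assay's range.

Does pooling dilute the effect? We combine the same three size classes in each litter and never mix seasons, so we lose differences between fetuses but keep the seasonal ratio. Our 450 ng is within the kit's working range, and any transcript-specific priming bias from its random hexamers and oligo-dT applies to both seasons and cancels. The dye and plastic are likewise shared, with seasons interleaved across runs.

So we should expect the array to report about fourfold higher expression in winter, with the normalised Ct about two cycles earlier. If amplification were 90% efficient while the software assumed perfect doubling, we would read roughly 4.5-fold, which leaves the conclusion unchanged.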